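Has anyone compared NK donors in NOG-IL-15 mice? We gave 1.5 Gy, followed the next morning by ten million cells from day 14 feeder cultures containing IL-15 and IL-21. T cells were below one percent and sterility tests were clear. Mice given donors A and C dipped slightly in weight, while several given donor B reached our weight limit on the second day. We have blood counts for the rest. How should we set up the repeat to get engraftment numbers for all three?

Patterns like this arise when NK cells enter the mouse still activated by culture. They release interferon-gamma and weight falls early, though the causal link is unproven. Severity depends on the donor, and irradiation adds to it. Your T-cell purity does not rule this out, and donor B's survivors are a selected sample.

For the repeat, wash out all cytokines on day 12, IL-15 among them, and leave A, B and C unstimulated until day 14. Seed extra to cover losses. Inject by viable count after confirming that CD69 is below that of an unrested portion and that CD16, NKp46, NKG2D and CD38 are intact. Engraftment should not suffer.

Next, cut the radiation to 0.9 Gy, given four days ahead. Your current dose is too hard on NOG-IL-15 mice.

Experience with this fix is mixed across labs, so check all three donors on a small scale, including an irradiated group without cells. Weigh before irradiation and daily from injection. If B still causes trouble, try up to four days' rest for everyone, watching viability.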